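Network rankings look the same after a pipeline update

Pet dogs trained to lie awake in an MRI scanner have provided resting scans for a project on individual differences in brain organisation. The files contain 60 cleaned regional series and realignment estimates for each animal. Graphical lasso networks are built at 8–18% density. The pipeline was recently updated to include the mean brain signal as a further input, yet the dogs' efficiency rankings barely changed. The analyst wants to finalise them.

**Likely cause:** An added node generally leaves motion effects where they were, so stable rankings may still reflect fidgeting. Graphical lasso remains susceptible from about 5% to 25% density and settles only beyond that.

**Remedy:** Take the mean signal g out of the inputs. For each regional series x, estimate a and b by least squares, calculate x − a − b·g, and refit at matched densities. Expect weaker motion associations.

**Verification:** This guidance rests on limited human evidence. Correlate your dogs' efficiency with mean framewise displacement before and after, and save both outputs, since the subtraction can distort real differences.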